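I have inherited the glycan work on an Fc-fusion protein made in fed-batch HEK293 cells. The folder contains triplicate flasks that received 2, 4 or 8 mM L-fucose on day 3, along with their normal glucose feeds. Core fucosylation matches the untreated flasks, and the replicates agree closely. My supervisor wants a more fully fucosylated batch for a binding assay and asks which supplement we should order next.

First I should retest fucose as a share of the fed sugar, because boluses over full glucose can hide a useful precursor however well replicates agree. At every feed I'll replace 0, 8, 17, 33 or 67% of the glucose, mole for mole. Fucose is poor fuel, so I'll watch residual glucose and take the lowest effective share with acceptable titer.

Reports are mixed, so HEK293 needs its own check. Ratio, dose or timing could explain a gain, so I'll also give identical fucose doses, on the same days, over full glucose.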